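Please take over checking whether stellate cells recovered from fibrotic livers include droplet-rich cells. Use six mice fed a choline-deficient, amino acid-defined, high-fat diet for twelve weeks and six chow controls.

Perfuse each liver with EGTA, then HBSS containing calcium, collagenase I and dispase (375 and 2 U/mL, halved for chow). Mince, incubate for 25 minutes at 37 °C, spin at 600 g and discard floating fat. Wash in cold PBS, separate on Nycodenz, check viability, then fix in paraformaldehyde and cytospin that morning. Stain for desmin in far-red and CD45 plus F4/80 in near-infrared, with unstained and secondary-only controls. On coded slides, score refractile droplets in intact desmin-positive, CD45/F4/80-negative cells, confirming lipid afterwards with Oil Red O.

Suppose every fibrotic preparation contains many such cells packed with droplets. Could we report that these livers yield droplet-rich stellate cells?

I want to know whether a stellate cell could enter this procedure with little lipid and leave it looking full. During digestion it sits in warm fluid alongside ruptured, fatty hepatocytes, so it could absorb fatty acids and begin esterifying them. However, it has only the perfusion and a 25-minute incubation before the fat is discarded and cold washing slows its metabolism. That might produce a few tiny droplets, but packing the cytoplasm with refractile ones should take several hours, as a rough estimate. Fixation that morning also leaves no time for the changes that come with culture.

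Could the lipid belong to something else? Free fat might stick to the cell, but flotation and washing remove most of it, and surface globules would hardly resemble a packed interior in many intact cells. Foamy macrophages are more convincing impostors, yet CD45 and F4/80 exclude them, while hepatocytes lack desmin. Retinoid and ceroid autofluorescence is weaker in the chosen channels, and the unstained and secondary-only controls would expose misleading background. Oil Red O comes afterwards, so its fluorescence cannot affect cell identification.

Next I consider which cells reach the slide. A lipid-rich cell floats readily on Nycodenz, whereas a depleted myofibroblast may sink or remain trapped in scar. Fibrotic livers also receive twice the enzyme concentration. These differences would undermine an estimate of prevalence in the liver or a numerical comparison with chow, but enrichment can only recover cells that are present. Likewise, Oil Red O cannot distinguish retinyl esters from triglyceride, and desmin does not establish activation, but the proposed statement depends on neither distinction.

I would go ahead as planned. Given that result in every fibrotic preparation, I am fairly confident that the risk of droplets arising during isolation, or being assigned to the wrong cell type, is small. We could report that these livers yield droplet-rich stellate cells.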